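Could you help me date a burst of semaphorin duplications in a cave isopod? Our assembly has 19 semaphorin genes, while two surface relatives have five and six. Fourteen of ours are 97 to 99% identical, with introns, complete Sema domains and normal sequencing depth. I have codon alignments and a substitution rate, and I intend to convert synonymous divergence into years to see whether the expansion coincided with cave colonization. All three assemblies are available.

Establish what DNA was copied with those 14 genes before you date anything. Large endogenous DNA viruses can carry semaphorins, and every integrated copy adds another convincing gene model. Introns, complete domains and normal depth are all compatible with that origin. Your calculation would still return an age, but it would describe divergence among viral copies, which you would be presenting as isopod gene duplication.

Work through it in this order.

1. Search the loci against whatever endogenous virus and repeat sequences are available, and compare their flanks. If the neighbors match too, keep going outward without dismissing the scaffolds as haplotypes.

2. Rebuild the whole repeat. Use BLASTN to recruit matching genomic regions, take their consensus, and repeat from each new edge until you reach the termini. It may span several hundred kilobases. Try to keep three loci supporting every part, including parts with no viral resemblance.

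3. Annotate it with a splice-aware approach. Run protein and profile searches for viral polymerase, capsid and envelope genes, expecting that some will show less than 30% amino acid identity.

4. Locate its copies in the assembly, letting the spread of match identities set your threshold. Recent insertions may exceed 95%.

5. Divide the summed, nonoverlapping match length by the consensus length. Compare that with half the number of junctions to host DNA, remembering to look in telomeric repeats. About 14 elements with one semaphorin each would be a strong lead. Confirm it gene by gene.

6. Repeat the screen in both surface species. Put virus-borne genes in their own table, flag uncertain fragments as unresolved, and remove allelic duplicates from what remains.

Date only the remaining host duplications, bearing in mind that gene conversion makes them look younger. You may have no burst left to date. Nobody yet knows how common this problem is, though, and if your genes sit in ordinary isopod sequence unconnected to such an element, your original plan stands.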